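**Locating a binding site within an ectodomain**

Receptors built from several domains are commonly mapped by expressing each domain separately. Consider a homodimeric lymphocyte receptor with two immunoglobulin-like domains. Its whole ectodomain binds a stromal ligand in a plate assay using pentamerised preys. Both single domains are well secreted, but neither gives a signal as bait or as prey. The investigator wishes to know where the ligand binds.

Test both domains by surface plasmon resonance before engineering dimers or proposing a composite site. A domain separated from a homodimer can fail on plates yet bind normally on a chip, so following up only hits can discard the answer. Immobilise the domains, whole ectodomain and tag-only reference in equimolar amounts. Inject freshly gel-filtered monomeric ligand at 0.1 to 10 times the intact KD. Specific, saturable binding with near-intact affinity locates the main site, although dimerisation may still matter. How often plates miss such domains is unknown.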